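Many laboratory procedures have a best intensity, beyond which returns turn negative. Microbiologists who deliver editing plasmids by bacterial mating can get fewer edited cells by supplying more donors. Their vectors lack the natural signal that discourages further mating, so recipients can be engaged until they die.

Malaria testing offers the same pattern, though with no known mechanism. Heating dried blood in guanidine overnight, instead of for an hour, can erase a faint parasite DNA signal even as the human DNA control improves.

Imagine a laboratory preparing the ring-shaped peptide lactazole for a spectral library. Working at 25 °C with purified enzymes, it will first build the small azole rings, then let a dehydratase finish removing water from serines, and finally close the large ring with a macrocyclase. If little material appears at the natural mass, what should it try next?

Letting a step "finish" assumes that it stops where we wish, whereas continued treatment can consume the target. The peptide, like the recipient bacterium, faces repeated encounters, and complete conversion comforts as misleadingly as the human control. Adding more dehydratase would waste another batch.

Left without macrocyclase, that enzyme converts all five free serines instead of four, unhindered by the azoles. The main result is Dha4-lactazole, 18 daltons light. The cure here lies in timing, but introducing the last two enzymes together leaves the product 18 daltons heavy. The laboratory should look for the light form's doubly charged ion at m/z 692.20, then rerun overnight with every enzyme present from the first minute.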